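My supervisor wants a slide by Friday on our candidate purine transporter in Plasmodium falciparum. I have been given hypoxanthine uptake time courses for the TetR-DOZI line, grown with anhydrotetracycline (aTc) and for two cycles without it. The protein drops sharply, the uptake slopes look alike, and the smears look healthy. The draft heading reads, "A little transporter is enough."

Enough compared with what? This line could be short of working transporter even on aTc, however good its smears look, and comparing it with itself would conceal that. I need initial uptake per cell from the unmodified parent, at the same stage and under both treatments, alongside fresh measurements of the line. Then I will divide each arm's rate by the corresponding parental rate. Values near one would show that uptake really is preserved. If both are low, I have two defective cultures, and the heading becomes, "Uptake is already impaired before aTc withdrawal."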